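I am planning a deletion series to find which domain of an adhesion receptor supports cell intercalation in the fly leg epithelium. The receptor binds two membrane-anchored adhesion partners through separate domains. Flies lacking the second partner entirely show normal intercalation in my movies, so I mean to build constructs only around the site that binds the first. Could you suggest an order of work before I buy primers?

Test the second partner in mosaics first. Its total absence may leave competing junctions evenly matched, whereas patchy absence could stall them.

Make small, marked clones with your existing allele. Sort clusters by mutant position (separating, joining, or surrounding cells) and by whether one or both cells there are affected. Once wild-type intercalation ends, divide failures by clusters scored within each category, without pooling. Compare these with neighboring wild-type clusters and your full mutants. If any mixed category shows a clear excess of failures, include both binding domains in your series.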